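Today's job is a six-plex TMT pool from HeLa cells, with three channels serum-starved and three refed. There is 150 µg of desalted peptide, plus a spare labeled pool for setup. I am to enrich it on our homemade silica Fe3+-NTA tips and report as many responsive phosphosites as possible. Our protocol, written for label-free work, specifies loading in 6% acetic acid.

Ordinarily I would follow that protocol unchanged, but TMT-labeled phosphopeptides tend to run through the tip at that acid strength. I might never notice, because the eluate could still be mostly phosphopeptides, and losses shared by all channels preserve the ratios.

The loading buffer is what I must change. I will bring 250 µL of glacial acetic acid to 50 mL with water, omitting acetonitrile, to get 0.5% at about pH 3. That serves for equilibrating the tip and dissolving the pool. After binding, I will wash with 1% trifluoroacetic acid in 80% acetonitrile, rinse with loading buffer, elute with 200 mM ammonium dihydrogen phosphate and desalt.

No universal recovery figure exists, so the spare pool goes first, half in each loading buffer. I will compare identifications, specificity and shared precursor areas. I will also dry and desalt the flow-through and washes, then enrich them again at 0.5%. Each peptide's first eluate area divided by its total across both eluates estimates recovery, although that overlooks anything that never binds.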